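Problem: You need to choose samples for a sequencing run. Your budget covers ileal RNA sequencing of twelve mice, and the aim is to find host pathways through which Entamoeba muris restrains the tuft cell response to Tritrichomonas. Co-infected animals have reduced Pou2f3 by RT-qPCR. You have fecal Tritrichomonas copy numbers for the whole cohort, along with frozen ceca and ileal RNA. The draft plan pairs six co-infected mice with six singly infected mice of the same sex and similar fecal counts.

Solution: Hold the submission until you have assayed the frozen ceca. Mice with matching fecal counts can carry quite different cecal populations, and ileal tuft transcripts follow the cecal load. Your sequencing could therefore return a convincing list of "suppressed" genes that merely reflects fewer protists. Matching on succinate or ileal qPCR will not help, since the first can stay high as the response fades and the second is unreliable.

1. Prepare DNA from about 150 mg of each animal's cecal contents, bead-beating before and after a five-minute incubation at 95°C.
2. Determine Tritrichomonas ribosomal DNA copies from an amplicon standard curve.
3. Regress Pou2f3 on cecal copies, infection group and sex.
4. If a group difference persists at similar cecal loads, pair mice on those loads and sequence them.
5. If the groups share a line, reconsider spending the budget on a suppression search. If their loads do not overlap, these mice cannot cleanly separate the explanations.

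The link to burden is correlational and not widely tested, so a shared line does not exclude suppression.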